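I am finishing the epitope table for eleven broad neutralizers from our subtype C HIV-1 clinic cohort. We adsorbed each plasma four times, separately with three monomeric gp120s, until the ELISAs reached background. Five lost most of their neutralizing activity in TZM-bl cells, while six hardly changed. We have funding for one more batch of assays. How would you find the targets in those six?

Most people would go straight to apex, interface and MPER assays, but that can overlook around half of N332-dependent plasmas. Your ELISAs only establish that antibodies binding those monomers were removed.

Put N332-supersite glycan knockouts in the batch for all eleven. Include singles and doubles, as adjacent glycans can compensate, in a minimum of four backgrounds, ideally extending beyond subtype C. Wherever ID50 consistently falls relative to the parent, record N332 dependence, even without depletion. Other groups have had mixed results, so give adsorption and knockouts separate columns and see how often yours disagree.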